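Dear student,

Organoid counting is meant to tell us how many mammary cells are progenitors. We grow single cells in gel and score visible growth. Progenitors that make tiny clones are scored as nothing, however, until someone replates the apparently empty wells and finds that they yield colonies.

Modellers meet something similar when they find drug-binding pockets by counting clusters of simulated probes. The cutoff from soluble proteins rejects many real pockets in membrane receptors, probably because the probes are shared among competing sites. Both standards suit familiar cases and shut out a different kind. That brings me to your plan.

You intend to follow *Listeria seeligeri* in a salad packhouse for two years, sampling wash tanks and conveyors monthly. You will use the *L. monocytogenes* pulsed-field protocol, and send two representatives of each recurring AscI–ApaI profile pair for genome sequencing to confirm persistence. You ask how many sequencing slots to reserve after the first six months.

That number depends on a borrowed standard for what counts as a type. Any lineage unable to meet it will be missed however often you sample. Isolates with only one pattern would be your unexamined wells, and you could book too few slots and never sequence the main resident.

In *L. innocua*, whole clones, including dominant residents, give good AscI patterns but are untypeable with ApaI. I only suspect this in your species, so check before booking. Cluster everything by AscI, and repeat ApaI failures once from fresh plugs beside a control that cuts. A strain property should track an AscI type across runs. Where the control and AscI work, make repeated failure part of the pulsotype, as "ApaI non-typeable", and reserve two slots for each recurring type, including these.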